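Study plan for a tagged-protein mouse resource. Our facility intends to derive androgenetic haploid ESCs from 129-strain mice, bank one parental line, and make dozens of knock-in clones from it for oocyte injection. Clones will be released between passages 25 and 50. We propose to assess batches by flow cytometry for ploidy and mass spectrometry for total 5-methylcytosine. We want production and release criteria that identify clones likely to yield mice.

The proposed measurements would miss a major cause of failure, which is loss of paternal methylation at the H19 and IG differentially methylated regions (DMRs). Total methylation can be high while these imprints are absent. Release will therefore rest on the DMRs themselves, and production will be designed to preserve them.

In C57BL/6 and B6D2F1 lines, serum medium with a2i/LIF preserves both DMRs at first but loses them gradually, and outgrowths started in serum-free N2B27 cannot be passaged. Starting in serum and changing early keeps both highly methylated to about passage 60. For our 129 lines this is the place to start, with the assays below confirming that it carries over.

1. All cultures will have feeders and a2i/LIF, consisting of 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF.
2. Zona-free blastocysts will be plated in DMEM with 15% fetal bovine serum, nonessential amino acids, nucleosides, glutamine and β-mercaptoethanol.
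3. After one or two passages, every line will move permanently to serum-free DMEM/F12 and Neurobasal with N2, B27 and 2 mM GlutaMAX, however good it looks in serum. We will replace the full formulation, since the responsible ingredient has not been pinned down.
4. Haploid cells will be sorted regularly. Both DMRs will be bisulfite-sequenced before the early parental bank is frozen and about every ten passages afterward, and each will be plotted against passage.
5. Every knock-in clone will be tested separately, because siblings can differ severalfold in birth rate, in line with their methylation.
6. If methylation falls, we will return to the bank or try a highly methylated subclone. Age alone will not disqualify a clone within our release window.
7. Normal births per transferred embryo will be reported by clone, alongside its DMR results.

We will release clones that are correctly tagged, haploid and highly methylated at both DMRs.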